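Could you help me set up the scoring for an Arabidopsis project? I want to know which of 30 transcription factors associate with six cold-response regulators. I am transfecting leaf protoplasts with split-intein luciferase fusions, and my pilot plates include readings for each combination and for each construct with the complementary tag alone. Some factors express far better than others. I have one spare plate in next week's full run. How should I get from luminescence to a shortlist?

Fill that spare plate with about 80 pairs you expect not to bind. Combine your constructs with unrelated proteins, such as metabolic enzymes, covering dim through bright expressers. Run them alongside the candidates, known positives and all tag-only controls.

Those pairs tell you how background depends on expression. It is tempting to divide each pair's signal, S, by the product of its bait and prey tag-only signals, B × P. However, a tenfold larger product may bring much less than tenfold more background, in which case division pushes your scarcest factors to the top and buries abundant partners.

Instead, regress log S on log(B × P) for the negatives only, obtaining intercept α and slope β. Rank everything by log S − α − β·log(B × P). In base ten, a score of one means tenfold above expected background. Shortlist pairs exceeding the negatives' 95th percentile.

I cannot tell you the slope in protoplasts, so measure it, and confirm that some negatives left out of the fit score near zero at every expression level.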